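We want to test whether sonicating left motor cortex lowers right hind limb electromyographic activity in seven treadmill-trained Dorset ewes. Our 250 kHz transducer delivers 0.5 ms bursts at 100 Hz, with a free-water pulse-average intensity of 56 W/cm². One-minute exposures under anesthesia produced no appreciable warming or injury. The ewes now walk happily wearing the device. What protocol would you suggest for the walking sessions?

Keeping the anesthetized setting is the natural choice, but it is likely to make most of your ewes shake their heads or start, obscuring the small decrease you want. Being comfortable with the device does not prevent this.

Your in situ intensity is about 56 × 0.26 = 14.6 W/cm². Give each ewe a ten-second trial exposure first, and step down after every reaction until she ignores it. Plan on ending near a third, about 5 W/cm² in situ or 19 in free water. That estimate is weakly established, and an individual may need as little as a tenth.

Use her recorded level for both cortical and off-target exposures, shuffled with no-ultrasound sessions. Record both hind limbs, sonicate for one minute, and discard stretches where video shows unrelated movement. Convert rectified amplitude in 30-second windows to percentage change from baseline.

Success would be a right-sided dip of roughly 5%, absent in controls and gone within a couple of minutes. Do not expect her step count to change.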